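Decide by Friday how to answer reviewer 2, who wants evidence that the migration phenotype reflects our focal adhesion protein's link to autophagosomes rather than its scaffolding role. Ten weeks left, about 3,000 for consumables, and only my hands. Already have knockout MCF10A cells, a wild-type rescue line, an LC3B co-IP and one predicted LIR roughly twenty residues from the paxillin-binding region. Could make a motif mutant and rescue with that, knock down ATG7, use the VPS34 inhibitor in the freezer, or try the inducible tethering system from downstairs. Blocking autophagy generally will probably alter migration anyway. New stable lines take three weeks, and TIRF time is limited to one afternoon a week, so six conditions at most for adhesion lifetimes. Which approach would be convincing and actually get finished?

I'll rescue with the LIR mutant, provided it loses ATG8 binding and keeps paxillin binding. That directly separates the two roles. ATG7 knockdown or VPS34 inhibition alone would only show that autophagy affects migration, and tethering needs too much optimisation for ten weeks.

- In weeks 1 and 2, I'll change both core LIR positions to alanine in the existing rescue vector. Such mutants can lose LC3B yet still rescue through other ATG8s, so transient co-IPs will test all six ATG8s and paxillin. If the region is disordered, I'll also clone a backup deletion, from one residue before the core aromatic through eight after it. So close to the paxillin site, I'll use it only if the alanines leave ATG8 binding and the deletion spares paxillin.
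- In weeks 3 to 5, I'll make a stable pool, match its expression to the wild-type rescue and check adhesion localisation. Those TIRF afternoons can go on piloting the adhesion marker and inhibitor dose in existing lines.
- In weeks 6 to 8, I'll run three independent experiments on knockout, wild-type rescue and mutant rescue, each with vehicle or VPS34 inhibitor. That makes six conditions, imaged every minute or two for about an hour using multiple stage positions. Migration assays can run on an ordinary microscope.
- Weeks 9 and 10 are for one repeat, blinded analysis and writing.

The convincing result would be a mutant that localises and binds paxillin normally but fails to restore turnover and migration, with the inhibitor narrowing the gap between the two rescues. VPS34 also affects endosomes, so I'll keep treatment to a few hours and confirm with ATG7 siRNA in the migration assay only. Roughly 500 for cloning, 1,200 for antibodies, beads and siRNA, and 800 for culture and imaging dishes leaves 500 spare, available for any ATG8 plasmids I can't borrow this week.

The decision point is the end of week 2. If paxillin binding suffers, I'll try the single aromatic substitution, cloned and tested in parallel. If no mutant separates the interactions, I'll compare knockout and wild-type rescue under control, ATG7 knockdown and inhibitor conditions, and soften the claim. If a mutant near background for all six ATG8s rescues fully, the reviewer is probably right and I'll revise the model.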